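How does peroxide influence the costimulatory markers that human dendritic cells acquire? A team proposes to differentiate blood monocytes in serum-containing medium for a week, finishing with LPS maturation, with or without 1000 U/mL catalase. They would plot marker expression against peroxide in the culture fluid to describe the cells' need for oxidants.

Added catalase destroys external peroxide, while cells generate oxidants internally. One reading therefore cannot fix the other. Here, treated-to-control ratios are about 0.67 for medium H₂O₂ and 1.6 for the intracellular oxidant signal, with greater production the likeliest reason. Thus the plot could mistake an excess for a shortage.

It follows that both compartments need measuring, and that causation needs a suppression test. Cross catalase and control cultures with vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium. Where the signal falls and markers rebound in viable cells, conclude that internal oxidants contribute.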